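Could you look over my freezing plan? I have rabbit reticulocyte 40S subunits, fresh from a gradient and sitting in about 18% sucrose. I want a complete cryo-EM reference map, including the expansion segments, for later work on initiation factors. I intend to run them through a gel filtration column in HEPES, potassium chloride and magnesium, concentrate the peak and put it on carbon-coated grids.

Skip the column, because removing sucrose can make lone subunits aggregate or lose outer rRNA order, even on carbon. Add five volumes of your buffer containing 10.8% sucrose to reach 12%, and concentrate to about 2 µM. Dilute tenfold just before freezing so that 1.2% remains. Those levels are borrowed from limited human 60S work, so screen around them for clumping and contrast. If expansion segments are missing, however good the core looks, try more sucrose and see whether they return before concluding that they move.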